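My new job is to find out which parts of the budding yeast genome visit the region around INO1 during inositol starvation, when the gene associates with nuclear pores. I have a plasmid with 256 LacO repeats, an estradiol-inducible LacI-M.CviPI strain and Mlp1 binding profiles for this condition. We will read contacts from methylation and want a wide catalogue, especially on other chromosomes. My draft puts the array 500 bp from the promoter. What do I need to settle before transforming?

I need to put the array about 6–9 kb from the nearest pore attachment, which means reconsidering my draft. In budding yeast, an array within about 3 kb of an attachment picks up several-fold to over tenfold fewer long-distance contacts than one at that offset. Local counts stay fairly steady, so I could admire strong methylation around the insert and never suspect why my catalogue was so short.

First, I'll mark the Mlp1 peaks around INO1, since they locate the attachments. For each candidate insertion, I'll measure along the DNA to the nearest peak on both sides. Moving 7 kb from one peak is no use if it leaves me 2 kb from the next. I needn't fuss over the exact distance, because positions farther out also detect many contacts.

Next, I'll integrate the 256 repeats and induce LacI-M.CviPI for two hours with 2 nM β-estradiol, treating a no-array strain the same way. After sequencing, I'll count long-distance contacts, meaning those beyond 30 kb or on other chromosomes, separately from local ones.

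Then comes the labelling. The longer list will describe the place where the array actually sits. It will also be less specific, with many pore-associated regions that unrelated viewpoints detect too. I mustn't present these as INO1 partners that a promoter array would have missed. My table will carry the insertion coordinate and its distance from the nearest Mlp1 peak.

Would the promoter site ever make sense? If we wanted only the gene's nearest partners, it would be reasonable to try, since a close array can still find the most significant interchromosomal partners seen from an offset one. But I was asked for breadth. I'll design primers for a site about 8 kb from the nearest peak and name the dataset after that site.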